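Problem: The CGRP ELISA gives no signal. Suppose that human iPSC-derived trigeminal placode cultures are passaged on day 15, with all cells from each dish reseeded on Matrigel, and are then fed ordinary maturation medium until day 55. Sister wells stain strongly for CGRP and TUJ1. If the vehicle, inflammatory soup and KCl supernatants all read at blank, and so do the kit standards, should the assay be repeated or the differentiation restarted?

Repeat the ELISA with fresh reagents, and keep the cultures. Standards that read at blank mean the assay has failed, so this plate says nothing about secretion.

Trigeminal placode neurons do largely lose CGRP when they are picked away from the surrounding flat cells and grown on. Here every cell was reseeded, passaging alone does not cause the loss, and the sister wells still contain the peptide. Nothing about the cultures could explain the blank standards.

Check the expiry dates and storage of the kit, and confirm that the detection reagent and substrate were added in the correct order. Verify the reader's wavelength. Reconstitute a new standard and run the curve alone before using more sample.

Once the curve is satisfactory, test saved supernatants. If none remain, treat unused wells with soup or vehicle for 24 hours, and with 80 mM KCl for four hours as a positive control, keeping forskolin the same throughout. Leave the culture procedure unchanged, and judge release only from a plate with working standards.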